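Dear student,

An immunologist would naturally assume that if covering a gap in HIV's sugar shield defeats an antibody, the antibody was aimed at that gap. Yet the mutation that adds the sugar at position 289 also shuts out antibodies to a nearby surface, swelling the gap's apparent share of the response.

A plant pathologist might equally assume that clipping off a fungal protein's predicted secretion signal affects only secretion. Yet a generous cut can stop a plant receptor responding, possibly because useful residues went too. Each has made one change with two consequences, and interpreted only one. I thought of them on reading your schedule.

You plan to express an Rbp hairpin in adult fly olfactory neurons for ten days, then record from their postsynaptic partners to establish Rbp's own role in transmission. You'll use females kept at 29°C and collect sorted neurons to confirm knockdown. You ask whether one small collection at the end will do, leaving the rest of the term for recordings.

Your hairpin corresponds to the added sugar or the cut, and Rbp's fellow release proteins to whatever lay alongside. Your error would run the immunologist's way, with too much assigned to the target. But inspecting neighbouring sequence won't help you, because these neighbours are separate genes.

In larval motor neurons, chronic Rbp silencing costs about half of the unc-13 transcript and almost as much protein as silencing unc-13 itself. Both cac and Rim go down as well, perhaps because the genes are regulated together. Your adult neurons may differ, and only measuring the partners will tell.

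Please move the collections to the start of term. Schedule enough independent sorts to detect a 30–50% fall in unc-13, cac and Rim after the full ten days, with matched non-targeting controls, and save brains for staining. Begin crosses now for a non-overlapping hairpin and for restoring Unc-13, so that if it falls you still have time to test its share of the defect.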